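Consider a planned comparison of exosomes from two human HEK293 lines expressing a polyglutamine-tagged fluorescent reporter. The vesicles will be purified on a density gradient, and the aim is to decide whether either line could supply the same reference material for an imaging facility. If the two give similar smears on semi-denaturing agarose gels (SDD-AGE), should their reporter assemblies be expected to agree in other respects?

SDD-AGE detects only assemblies that resist SDS, so agreement on this gel leaves the rest of the comparison open. In pelleted mouse N2a exosomes carrying Sup35 NM, similar smears can accompany markedly different oligomer patterns after cross-linking. For another protein, cell type and purification, this is a risk to test, and the cross-linker dose needs checking too.

Begin with preparations matched for reporter and free of detergent. Add 5 µL of 0.015% glutaraldehyde to 10 µL of vesicles, making 0.005%, and hold at 37°C for 15 minutes. Quench with 1 µL of 1 M Tris-HCl, pH 8, separate by SDS-PAGE, and blot for a qualitative comparison.

Process exosomes containing only soluble reporter in parallel. With Sup35 NM, such vesicles smear even though the corresponding lysate shows no multimers.

Unequal cross-linking or packing could contribute to any contrast. Balance total protein with reporter-free vesicles, test doses below and above 0.005% as well, and cross-link sonicated aliquots. Convergence after balancing points to reaction efficiency. If the contrast persists through these checks, treat the two sources as different reference materials.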